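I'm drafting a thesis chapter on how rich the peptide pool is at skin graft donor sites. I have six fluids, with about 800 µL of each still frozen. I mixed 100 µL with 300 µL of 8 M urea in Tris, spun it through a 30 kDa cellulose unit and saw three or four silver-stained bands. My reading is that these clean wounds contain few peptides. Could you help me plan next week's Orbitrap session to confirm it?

Those filtrates could seem to confirm your idea even if it is wrong. Extraction with nothing but urea depresses band numbers and Orbitrap identifications together, so spend this week testing the preparation.

On the first day, thaw 300 µL of one fluid and make three mixtures at your usual volumes, using fresh urea. Keep one unchanged, include 0.05% RapiGest in the second, and include 0.1% trifluoroacetic acid in the third, both as final concentrations. Let them stand for half an hour before a 30-minute spin at 14,000 g. Follow with 100 µL of buffer and pool.

On the second day, load 22 µL of each on a Tricine gel. Should either additive multiply the bands, your original lanes understated what these wounds contain.

For the Orbitrap, acidify 80 µL with 5 µL of 10% formic acid, desalt, and skip digestion. Search without enzyme specificity at a 1% false discovery rate. I can't predict your exact gain, so let unique peptide counts decide the buffer for all six fluids, and base the chapter on those preparations.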